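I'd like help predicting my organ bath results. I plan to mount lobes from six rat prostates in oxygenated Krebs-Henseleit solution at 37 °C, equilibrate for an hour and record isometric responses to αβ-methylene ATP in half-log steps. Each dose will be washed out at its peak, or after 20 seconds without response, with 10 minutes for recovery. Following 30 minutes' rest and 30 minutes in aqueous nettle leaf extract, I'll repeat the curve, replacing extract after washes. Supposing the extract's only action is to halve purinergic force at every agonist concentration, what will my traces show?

Let's follow a dose from the pipette to the trace. αβ-Methylene ATP mixes into the bath and diffuses into the lobe. It resists ectonucleotidases, so little is lost over these brief exposures. It then opens P2X1 channels on smooth muscle, calcium enters, and force rises within seconds. The extract leaves with every wash, but we replace it, so its effect should persist throughout the second curve.

What gets left behind is some desensitised receptor, because this agonist desensitises P2X1 readily. Cumulative dosing would be troublesome, but we wash at the peak and allow ten minutes for recovery. Any remaining carry-over should mainly flatten the top of the curve, and it should do so similarly in both runs. We also have a full hour between the last large dose and the second curve, which should allow substantial recovery.

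Next, the muscle has to turn that signal into force after several hours in the bath. Could drift distort the comparison? It would need to approach a halving to imitate our effect, or a doubling to hide it. In oxygenated Krebs-Henseleit solution, a change of roughly 10–20% is more plausible, which would leave us at about 40–60% of the first response. Running the opposite lobe with vehicle would measure that drift.

Finally, we read peak force above the pre-dose baseline. Purinergic contractions in rat prostate are modest, so halving the smallest ones may push them into the noise.

We should therefore see brief, concentration-dependent contractions in both runs, with each peak in extract about half its earlier height, a similar time course and an unchanged baseline. The concentration–response curve will be compressed vertically to about half its maximum, with essentially the same EC50. We should normalise both curves to the first curve's maximum, since scaling each to its own would make them overlap.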